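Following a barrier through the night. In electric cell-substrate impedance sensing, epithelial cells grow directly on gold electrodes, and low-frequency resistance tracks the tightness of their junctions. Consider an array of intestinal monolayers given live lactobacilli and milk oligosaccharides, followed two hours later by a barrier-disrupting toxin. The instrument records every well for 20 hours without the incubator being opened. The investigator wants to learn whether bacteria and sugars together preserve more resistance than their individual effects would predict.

It is customary to use the highest inoculum that leaves an unchallenged trace flat, yet an overdosed monolayer can hold its resistance until toxin is added. Electrodes do not change this biology. The bacteria still multiply overnight, and synergy that is strong near 10⁵ cfu/mL can be gone above 10⁷.

Build the array around 10⁵ instead, using washed bacteria in tenfold dilutions from 10³ to 10⁸. Challenge every density with and without oligosaccharides, alongside sugar-only and toxin-only wells. Subtract cell-free resistance and divide each endpoint by its baseline to obtain R. Then calculate the excess benefit as R_combined − R_bacteria − R_sugar + R_toxin. The best inoculum gives the largest positive value.

Medium color is no guide, because cultures can protect at around pH 5. A challenged well adjusted to the same pH with lactic acid shows whether acidity alone explains the signal.

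The low optimum rests on limited work with filter inserts. Verify it on the array with an independent run, adding dilutions if the best response lies at either extreme.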